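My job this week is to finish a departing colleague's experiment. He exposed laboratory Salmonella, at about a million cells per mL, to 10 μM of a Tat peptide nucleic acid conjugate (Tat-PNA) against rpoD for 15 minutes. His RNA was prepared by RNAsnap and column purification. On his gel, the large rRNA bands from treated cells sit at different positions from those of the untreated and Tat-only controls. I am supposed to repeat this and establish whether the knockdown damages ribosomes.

Repeating his procedure could just reproduce an artifact. RNAsnap uses hot formamide, which can markedly shift apparent 23S and 16S sizes after Tat-PNA treatment. Column purification does not prevent that, and free Tat does not mimic it, so neither of his precautions settles the question. I need a different lysis on cells that received the whole conjugate.

I will set up four cultures: untreated, targeting conjugate, scrambled conjugate and free Tat. Using 10 mL of each lets me divide them into halves of roughly five million cells. One half will follow his lysis, and both will go through the same kind of column.

For the other half, I will end treatment with RNAprotect Bacteria, leave it for 10 minutes, and centrifuge for 20 minutes at about 21,000 × g and 4°C. The pellet goes into 50 μL of TE, pH 8.0, with lysozyme at 0.5 mg/mL. It gets 5 minutes at room temperature and three short vortexes. Next I add 175 μL RLT and 337.5 μL absolute ethanol, making 60%, then bind, wash and elute on a miRNeasy column.

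I should resist substitutions. TRIzol can under-recover long RNAs here, and ordinary RNeasy binding at 35% ethanol loses short ones.

I will load 75 ng of everything on one 6% polyacrylamide gel with 7 M urea and stain with SYBR Gold. If both conjugates shift the bands with formamide and neither does with lysozyme, his pattern is no evidence of antisense damage. A smear under 100 nucleotides would not prove degradation either, since conjugate treatment can give one of unknown identity.

Support for all this comes from a single strain in dilute culture, so I will record the direction and extent of any shift myself. Bound conjugate might explain it, but that is untested. Any new conjugate will get its own check.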